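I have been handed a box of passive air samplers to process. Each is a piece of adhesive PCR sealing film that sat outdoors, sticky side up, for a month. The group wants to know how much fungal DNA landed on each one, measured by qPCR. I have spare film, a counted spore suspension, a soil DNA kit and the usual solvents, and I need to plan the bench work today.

These spores are stuck in glue, and that decides the extraction. If I soak them off with acetone or ethanol and extract the dried residue, I could lose the whole qPCR signal. Bead-beating the film itself should recover about as much DNA as pipetting the spores straight in.

First I will beat some spiked spare film to confirm that the adhesive stays intact and the DNA amplifies. Then I will fold each 3 × 1 cm sample loosely, beat it in 800 µL of lysis buffer and finish the kit protocol.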